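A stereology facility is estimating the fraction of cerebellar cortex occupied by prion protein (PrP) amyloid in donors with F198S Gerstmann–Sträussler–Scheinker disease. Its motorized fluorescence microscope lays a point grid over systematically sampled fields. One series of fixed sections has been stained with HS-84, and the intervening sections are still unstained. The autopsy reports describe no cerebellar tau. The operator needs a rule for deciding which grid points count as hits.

**1. The usual rule counts every point on bright HS-84 signal, but here that can count the wrong protein. Why?**

In F198S cerebellum, the oligothiophenes HS-84 and pFTAA can leave true PrP amyloid cores dark, although thioflavin S stains them. They illuminate surrounding material, probably amyloid-β (Aβ). The operator could therefore reject nearly every true hit and count rims, giving a total that is too high or too low depending on Aβ load. Absence of tau or freestanding Aβ plaques offers no protection, and neither does the dyes' success on A117V plaques.

**2. How should the facility establish what counts as a core?**

For each region, stain neighbouring sections with thioflavin S, HS-84, an Aβ antibody and a mid-region PrP antibody, since terminal antibodies miss cores. Keep formic acid retrieval off the dye sections, and include known HS-84-positive tissue to reveal a failed run.

Find thioflavin-positive, PrP-positive cores without consulting HS-84, then score centres and rims separately. Examine Aβ in every donor, and test fluorescent rims by Aβ double labelling. Accept HS-84 only if it reproduces the cores, and otherwise keep thioflavin S, the default for F198S. This pilot matters because the evidence is limited and qualitative, and rims are not always present.

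**3. How is the final estimate obtained?**

Amyloid load is 100 × confirmed core area / sampled tissue area. With a uniform grid, this becomes 100 × points on confirmed cores / points on sampled tissue. Thioflavin S also binds Aβ and can merge a core with its rim, so check boundaries against both immunostains and reject points on Aβ rims. A confirmed core counts even when it is dark with HS-84. Report total PrP-immunopositive area separately, because it includes diffuse, nonamyloid deposits.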